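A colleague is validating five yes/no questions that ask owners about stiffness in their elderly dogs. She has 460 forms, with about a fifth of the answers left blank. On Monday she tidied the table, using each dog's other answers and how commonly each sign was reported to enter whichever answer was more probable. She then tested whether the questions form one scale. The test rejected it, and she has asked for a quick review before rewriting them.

The rewrite should wait, because the tidying could have caused the rejection. Entering the more probable answer turns a 60% chance into a certainty. Each filled cell becomes a fixed function of the other answers, which refitting cannot absorb. With this many blanks, the Q1 fit test can reject a correct Rasch model much or most of the time, even if owners skipped questions entirely at random.

She should restore the blanks and fit the Rasch model by marginal maximum likelihood, using just the answers each owner gave. She should then repeat Q1, allowing for somewhat more false alarms than the nominal 5%, and cross-check fit on the fully answered forms.

If she needs filled cells, she should draw "yes" with probability 1/(1 + exp(δ − θ)), where θ is the dog's stiffness and δ the question's difficulty, for dogs with at least three answers.

Before changing any question, she should simulate from the fitted model, delete a fifth of the answers and see how often her procedure rejects a sound scale.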